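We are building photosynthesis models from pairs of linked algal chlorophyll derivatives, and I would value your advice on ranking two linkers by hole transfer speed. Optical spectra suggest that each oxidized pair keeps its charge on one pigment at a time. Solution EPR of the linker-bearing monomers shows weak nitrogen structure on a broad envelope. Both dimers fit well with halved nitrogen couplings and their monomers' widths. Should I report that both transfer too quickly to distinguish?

Do not conclude that yet. Hopping narrows the contribution from unresolved protons, which can mask broadening from a finite rate, so your fits demonstrate neither the fast limit nor unimportant protons. Obtain frozen-solution proton ENDOR for each monomer and dimer. Where they match, exchange the largest isotropic proton couplings explicitly alongside nitrogen. Before fitting rates, redetermine each monomer's residual width at every temperature using the same nuclei and negligible exchange. Hold those widths fixed and vary only k. This cancellation is inferred from theory, so also fit without protons and see whether your ranking changes.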